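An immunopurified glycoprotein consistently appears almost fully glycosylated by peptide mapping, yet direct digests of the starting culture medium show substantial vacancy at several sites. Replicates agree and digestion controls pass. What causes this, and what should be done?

The likeliest cause is that immunopurification selects for glycosylated molecules. A glycan- or conformation-dependent antibody can inflate occupancy even far from its epitope, possibly because missing glycans accompany poor folding. Underglycosylated molecules may also aggregate and be lost during clarification or acid elution. Either bias would be reproducible and pass digestion controls.

To locate the loss, digest the input, flow-through, eluate and material stripped from the spent beads identically, measuring both protein recovery and occupancy at each site. Vacant forms enriched in the flow-through indicate selective capture. More antibody and overnight binding may recover weak binders, but molecules lacking the epitope need an affinity tag or, failing that, a polyclonal antibody. Tags also capture unassembled protein, so add size exclusion if you want one oligomeric state. Vacant forms left on the beads call for denaturing elution or on-bead digestion. If they appear in neither fraction, check any pellets.

Less likely, the measurements themselves differ. HILIC cleanup of only the purified sample would discard vacant peptides and should be omitted. In crude medium, interference or suppression of glycopeptide signals can exaggerate vacancy. Spike purified protein into blank medium and digest it: if vacancy appears, the matrix is responsible.

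For firmer numbers, treat digests with PNGase F in oxygen-18 water after inactivating trypsin, then compare formerly occupied and vacant peptides, which ionise much more similarly. If capture remains biased, use this assay with targeted MS directly on the medium. Until then, report the near-complete occupancy as applying only to the purified fraction. If that fraction is the product you will use, its occupancy is already the relevant number.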